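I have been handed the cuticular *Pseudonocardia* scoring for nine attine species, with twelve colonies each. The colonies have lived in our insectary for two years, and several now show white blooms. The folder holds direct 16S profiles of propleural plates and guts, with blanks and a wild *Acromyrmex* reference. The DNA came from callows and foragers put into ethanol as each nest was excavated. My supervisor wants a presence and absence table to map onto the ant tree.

A cuticular profile reflects what the sampled tissue carried when the ant was preserved. That causes trouble when workers are taken after months indoors, because they may have gained bacteria that wild ants lack. It also matters when whole ants are extracted, because gut *Pseudonocardia* can pass for the cuticular kind.

These workers went into ethanol at excavation. The two years their nestmates spent in the insectary cannot have affected them, and the guts were sequenced apart from the plates. I can read the profiles as natural carriage and score them in the ordinary way.

1. I will make columns for cuticular *Pseudonocardia*, gut *Pseudonocardia* and cuticular Actinobacteria, filling them from the sequences. The current blooms do not enter into it.
2. I will look at callows and foragers in every colony, because abundance shifts with age.
3. I will set low counts beside the blanks and the wild reference. Actinobacteria usually account for less than a quarter of field reads, so a modest share can be a sound positive.
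4. I will mark consistently positive species as present and negative species as absent, and flag any sporadic carriers.
5. I will attach the 95% upper bound on prevalence, 1 − 0.05^(1/n), to each absence. For twelve independent negative colonies, this is about 22%, provided detection is reliable.
6. I will map the characters using both rarefied and unrarefied counts, with the flagged species entered once as present and once as absent. I will also see whether stricter calls move anything.

There are no outside records to audit, and nothing needs to be collected again or downgraded to unknown on account of the insectary. The legend will say that absences refer to the sampled tissues in these populations. I can start on the table today.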